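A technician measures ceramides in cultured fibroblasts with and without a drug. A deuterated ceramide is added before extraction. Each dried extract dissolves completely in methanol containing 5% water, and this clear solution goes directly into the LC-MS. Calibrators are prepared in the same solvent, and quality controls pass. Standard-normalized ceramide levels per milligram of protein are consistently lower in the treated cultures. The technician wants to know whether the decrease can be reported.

Ceramide signal depends strongly on the water in methanol when a hexane layer is present to receive the ceramides.

**1. When does that dependence cause trouble?**

It matters when fat is removed by partitioning with two volumes of hexane. Across chain lengths, 5% water then lowers the methanol-layer signal by more than half compared with dry methanol. About 2% is preferable there, because it costs only around a quarter and still clears most triglyceride.

**2. Does the technician's 5% water cause the same loss?**

It does not. The extract dissolves completely and is injected as a single phase. No hexane layer forms or is discarded, so the ceramides remain in the solution being measured. Neither a solvent change nor a recovery factor is needed.

**3. How should the results be handled?**

The technician should proceed normally, converting ceramide-to-standard area ratios into amounts with the calibration curve, dividing by protein and comparing independent cultures. The decrease can be reported with its uncertainty.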